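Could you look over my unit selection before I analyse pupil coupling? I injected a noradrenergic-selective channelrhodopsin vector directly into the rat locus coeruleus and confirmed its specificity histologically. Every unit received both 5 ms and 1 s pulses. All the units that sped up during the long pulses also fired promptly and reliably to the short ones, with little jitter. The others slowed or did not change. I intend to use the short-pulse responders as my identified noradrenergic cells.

Keep your short-pulse criterion and apply the same latency, jitter and reliability limits to every session.

That criterion causes trouble when weak expression, typical of retrograde labelling, leaves noradrenergic cells charging too slowly to fire during a flash. Those cells show up as units excited only by long pulses, and they deserve inclusion because indirect excitation appears unlikely in this nucleus. You delivered long pulses and found no such units, so your rule is discarding no light-excited cells.

Proceed as follows:

1. Confirm that each selected unit is well isolated and that its evoked and spontaneous waveforms agree.
2. Leave the slowed and unchanged units untagged, provided nearby responses show that light reached them. They may still be noradrenergic cells that escaped transduction.
3. Report latency, jitter and spike probability, then run the pupil analysis on your selected set.

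Experience with these light responses is mixed across labs, so repeat your comparison of short and long pulses whenever you change the vector or injection route.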